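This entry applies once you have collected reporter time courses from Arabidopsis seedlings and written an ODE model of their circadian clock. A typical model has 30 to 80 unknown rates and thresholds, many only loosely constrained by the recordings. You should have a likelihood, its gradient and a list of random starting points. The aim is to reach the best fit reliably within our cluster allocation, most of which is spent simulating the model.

1. Select the two-dimensional subspace solver in your trust-region optimizer. It minimizes the local quadratic model, within the radius, over the plane spanned by the scaled gradient and Newton direction. The full exact solver looks like a free upgrade, yet with approximate Hessians it generally buys fewer successes per gradient evaluation. The suspected cause is that it acts more faithfully on wrong curvature, such as SR1's misleading negative eigenvalues.

2. Set finite, biologically credible bounds. Loosening them tends to make fitting less efficient.

3. Begin with Gauss-Newton, updating BFGS in the background. Change over permanently after 50 consecutive iterations at an unchanged radius, since that signals persistently mediocre predictions. This helps on average but hurts some models.

4. Before production, run both solvers from the same starts, because other groups have not always seen the same ranking. A success ends within two negative log-likelihood units of the best fit from either solver.

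5. Record successes both in total and per gradient evaluation, since early stopping can flatter the ratio. Move to the exact solver only for a clear advantage.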